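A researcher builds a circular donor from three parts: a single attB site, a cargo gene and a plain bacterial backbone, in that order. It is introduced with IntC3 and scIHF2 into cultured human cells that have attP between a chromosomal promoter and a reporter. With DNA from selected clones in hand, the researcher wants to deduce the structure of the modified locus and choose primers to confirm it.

Start by listing the partners available to the chromosomal attP. A donor bearing both attB and attL would supply two, and IntC3 would be expected to favor attL, which changes the map. The three parts of this donor supply only attB, so the textbook reaction applies.

Write attP as POP′ and attB as BOB′, where O is the shared core. Cutting within the cores and swapping arms gives POP′ × BOB′ → POB′ + BOP′. The upstream junction is thus attR, and the downstream junction is attL.

One crossover between a circle and a chromosome discards no DNA. Following the donor around from attB therefore gives promoter, attR, cargo, backbone, attL, reporter. The attL in this map is simply a product of insertion.

The primers follow from the new neighbors. Pair the promoter with the start of the cargo, and pair the end of the backbone with the reporter. Subclone the positives, sequence both products and check the interior by PCR. Finally, assess copy number with a Southern fragment extending into flanking DNA. The standard attB screen needs no redesign.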